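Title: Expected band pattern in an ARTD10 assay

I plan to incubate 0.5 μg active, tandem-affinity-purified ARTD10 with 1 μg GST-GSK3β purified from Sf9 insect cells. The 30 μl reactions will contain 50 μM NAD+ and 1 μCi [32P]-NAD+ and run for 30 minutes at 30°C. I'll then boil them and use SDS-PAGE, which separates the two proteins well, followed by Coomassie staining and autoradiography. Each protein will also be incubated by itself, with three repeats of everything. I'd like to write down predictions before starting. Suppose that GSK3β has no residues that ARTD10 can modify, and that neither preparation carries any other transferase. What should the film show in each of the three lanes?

The label sits in the ADP-ribose half of NAD+, so the film shows wherever that group stays attached to protein. Each reaction contains 1.5 nmol NAD+ at roughly 1,500 dpm per pmol, against about 4.5 pmol ARTD10 and 14 pmol fusion protein. Most label will remain as NAD+ or be hydrolysed to free ADP-ribose, and both leave with the dye front or washes. However, ARTD10 also modifies itself, so it needs no other substrate to give a band.

Some of that label could be lost on boiling, because ester links to glutamate and aspartate are sensitive to heat and alkali. Even 0.1 ADP-ribose retained per enzyme would give roughly 700 dpm, which is detectable with a suitable exposure. Brief heating should therefore weaken the band without erasing it.

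Label could also reach the fusion protein without enzymatic modification of GSK3β. Free ADP-ribose can react with lysines, but only a fraction of your 50 μM NAD+ will be hydrolysed, and 30 minutes at 30°C should give negligible glycation. The GST tag is another conceivable acceptor, but it is generally a poor substrate, and nothing here suggests that it would rival automodification. A GST-only reaction would be useful if an unexpected band appeared.

I would predict one strong radioactive band for ARTD10 alone, matching its Coomassie band at roughly 110 kDa or somewhat higher, depending on the tag and its mobility. GST-GSK3β alone should give a blank lane. The mixture should show the same ARTD10 band at broadly similar intensity, with nothing above background at the GST-GSK3β position, roughly 73 kDa, although Coomassie will show that protein clearly in both lanes containing it.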